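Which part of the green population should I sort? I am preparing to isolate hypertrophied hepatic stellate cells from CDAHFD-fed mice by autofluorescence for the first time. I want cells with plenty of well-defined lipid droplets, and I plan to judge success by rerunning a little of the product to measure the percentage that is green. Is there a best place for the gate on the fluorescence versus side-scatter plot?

Aim for medium side scatter. The top band looks tempting, but roughly three quarters of its cells come out opaque and without distinct droplets, compared with roughly half in the middle. Death or damage is the likely explanation, though unconfirmed. Your rerun will miss this because opaque cells are bright green too.

Sort a few cells from each band first, and inspect them beside unsorted cells using phase contrast and trypan blue. Keep an upper scatter limit if the middle is clearly more intact. Failing that, take the whole bright population.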